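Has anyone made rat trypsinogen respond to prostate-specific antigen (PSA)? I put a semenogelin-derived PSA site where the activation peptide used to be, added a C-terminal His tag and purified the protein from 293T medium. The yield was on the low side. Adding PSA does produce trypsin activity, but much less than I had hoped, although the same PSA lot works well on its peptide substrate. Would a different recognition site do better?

Your site may be fine. Put the full acidic activation peptide back, just after the signal peptide and ahead of the PSA site. PSA will remove it when it cuts at the exact start of mature trypsin.

Deleting that peptide can reduce both secretion and activity after cleavage, the latter to something like a quarter, so another site could inherit the same handicap. This has not been established broadly. Run both constructs side by side, measuring yield and activity per milligram separately, before discarding the site. Avoid enterokinase, which still activates the restored version.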